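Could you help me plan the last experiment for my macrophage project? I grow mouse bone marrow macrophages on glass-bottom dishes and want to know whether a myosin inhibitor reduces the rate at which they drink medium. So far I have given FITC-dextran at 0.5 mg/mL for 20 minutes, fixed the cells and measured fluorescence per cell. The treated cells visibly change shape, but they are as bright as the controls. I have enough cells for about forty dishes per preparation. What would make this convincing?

Spend those dishes on very short pulses and a chase. More replicates at 20 minutes would establish only that net accumulation is unchanged, and the shape change does not strengthen that into a statement about entry.

Cells can give back internalized fluid within minutes. If your inhibitor slows that return too, treated macrophages could drink less, keep more and finish equally bright. In fly S2R+ cells, Latrunculin A can hide an entry defect of more than half in just this way. That evidence is narrow, so we need to establish the timing in your macrophages.

**First, measure entry.** Raise the dextran to 1–2 mg/mL and pulse for one minute. Handle one dish at a time, ending with rapid cold washes and fixation. This is your most important comparison. If the images are faint, use a more sensitive detector or more dextran, and resist extending the incubation.

**Second, extend the series.** Include 3, 5 and 10 minutes, plus controls at 30 seconds and 2 minutes to check early linearity. Every dish should receive 30 minutes of inhibitor or vehicle in total, so the 1-minute dish gets 29 minutes of pretreatment.

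**Third, measure release.** Load untreated macrophages for about two hours, wash, and chase in dextran-free medium with inhibitor or vehicle. Fix at 0, 1, 2, 3 and 5 minutes, and divide each signal by the starting value.

**Fourth, check the pulse length.** Take k as the initial fraction lost per minute and keep the pulse below 0.2/k. A loss of 10% per minute would allow two minutes. Err on the short side, because prolonged loading can underrepresent fast recycling.

**Throughout, correct for acidity.** Add 30 mM ammonium chloride after fixation so that quenched FITC is not mistaken for released dextran.

Finally, graph the inhibitor-to-vehicle ratio at each pulse length. If it starts low and climbs while the chase shows slower release, the drug inhibits entry and exit. If it is near one from the first minute and release is unchanged, your negative result is well supported.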